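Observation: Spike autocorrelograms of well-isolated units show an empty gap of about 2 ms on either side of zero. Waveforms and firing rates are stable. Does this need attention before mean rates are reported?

No, this is what well-isolated units should look like. A neuron is refractory for roughly 1 to 2 ms after each spike, and the autocorrelogram is symmetric, so the gap appears on both sides of zero. Part of it may reflect the spike detector's dead time, but that has a negligible effect on a unit's own count when it is shorter than the refractory period.

With stable waveforms and rates, the means can be reported as they are, with no correction for the gap. Divide each unit's spike count by the time actually analysed, leaving any excluded periods out of both. For the methods, it is useful to give the isolation criteria, the detector's dead time and the fraction of interspike intervals below 2 ms.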